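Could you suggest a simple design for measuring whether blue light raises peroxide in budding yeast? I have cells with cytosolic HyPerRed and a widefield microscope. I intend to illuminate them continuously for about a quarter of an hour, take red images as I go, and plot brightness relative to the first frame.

That plot will mislead you. Expect a couple of level minutes followed by a decline, even while peroxide increases, probably because bleaching overwhelms the sensor's brightening.

Image separate cells carrying the peroxide-insensitive C199S variant with identical settings and timing at every intensity you use. In both strains, divide each cell's signal by its value before illumination. Then divide each normalized sensor value by the average normalized C199S value for that time and intensity. Assuming equal proportional fading, this cancels the dimming. Plot that ratio, and read values above 1 as increased peroxide.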